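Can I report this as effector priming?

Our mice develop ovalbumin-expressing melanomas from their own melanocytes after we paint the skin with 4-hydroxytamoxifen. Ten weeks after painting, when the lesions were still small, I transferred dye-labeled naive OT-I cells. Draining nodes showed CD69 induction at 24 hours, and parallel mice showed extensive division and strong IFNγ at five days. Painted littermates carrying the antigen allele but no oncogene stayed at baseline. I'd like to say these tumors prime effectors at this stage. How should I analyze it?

Yes, the ordinary comparison with your controls supports that reading.

A strong response to a small tumor is suspect when the T cells go in a day or so after a tumor cell injection. Dying cells from the inoculum probably activate antigen-presenting cells and flatter the result. Once seeded melanoma nodules are established in lung, they can still activate naive CD8 cells but yield little IFNγ, even when the tumor is stable and the nodes are clear. Those experiments need staggered transfers to separate the tumor's effect from the injection's.

Your tumors arose in place, and induction was ten weeks earlier. There was no inoculum, so you have no injection effect to separate out. Proceed as usual:

1. Gate on live, single CD8 cells carrying your donor marker.

2. Set the CD69 gate using the control littermates, and report the positive fraction at 24 hours.

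3. Assess division at five days against the undivided dye peak in those controls.

4. Score intracellular IFNγ after five hours with peptide and a secretion inhibitor, subtracting each sample's no-peptide background.

5. Report both the percentage and the number of IFNγ-positive donor cells per node. Compare groups at the same interval after transfer, treating each mouse as one replicate.

6. State that recognition, division and IFNγ production together show effector priming in nodes draining these lesions at ten weeks.

Your littermates are useful here, since they show that painting and the antigen allele alone don't account for the response. You also don't need a noninvasive comparison line, because you are making no claim about invasion.

Don't be troubled that this differs from the lung pattern. Reports are mixed across labs and antigens, and tumors arising in skin may behave differently. Confirm your result in an independent cohort, and limit the claim to the stage you tested.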